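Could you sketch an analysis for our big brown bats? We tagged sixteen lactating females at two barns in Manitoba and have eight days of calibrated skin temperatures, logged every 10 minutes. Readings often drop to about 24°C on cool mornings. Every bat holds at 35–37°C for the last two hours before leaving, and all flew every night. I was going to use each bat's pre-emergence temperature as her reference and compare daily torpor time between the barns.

The steady 35–37°C before every departure is the detail that settles this. A pre-emergence reference causes trouble when bats stay cold for days or leave without registering warm skin, because the cutoff then sinks and torpor goes uncounted. That is when an upper percentile of the whole record is worth using. Your females give you a reliable warm plateau each evening, so go ahead as you intended.

1. Remove invalid readings, such as those from shed tags, and mark each night's departure and final return.

2. Take the last valid roost reading before each emergence and average these for each female. Individual references allow for differences in how the tags sit against the skin.

3. Subtract a margin chosen in advance and used at both barns. With 3°C, a reference of 36°C gives a cutoff of 33°C.

4. Draw the cutoff on each trace as routine quality control. It should pass below the evening plateaus and above the clear morning dips.

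5. Score a bout when two or more consecutive readings lie below it, so that one stray value cannot count as torpor.

6. Treat final return to next emergence as one day, and leave out any day with more than an hour unrecorded. Total the bout minutes and note the minimum skin temperature for each remaining day.

7. Compare the barns with bat identity as a random effect, since days from the same female are not independent. Allow for weather if tracking dates differed. Your conclusion will apply to these two buildings.

8. Repeat with margins of 2°C and 4°C, and see whether daily minima point in the same direction.

In your methods, mention the evening plateaus as the justification for your reference. Describe the cutoff as an operational definition, because skin can differ from core temperature by several degrees and you have not measured metabolic rate.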